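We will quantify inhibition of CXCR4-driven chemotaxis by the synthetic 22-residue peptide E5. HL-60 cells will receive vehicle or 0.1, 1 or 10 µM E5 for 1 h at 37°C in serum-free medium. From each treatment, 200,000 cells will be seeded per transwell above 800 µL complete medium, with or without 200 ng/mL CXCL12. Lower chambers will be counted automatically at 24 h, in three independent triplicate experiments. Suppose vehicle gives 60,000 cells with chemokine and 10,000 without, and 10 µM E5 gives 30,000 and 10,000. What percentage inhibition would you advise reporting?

The quantity of interest is the migration attributable to CXCL12, so each treatment needs its own chemokine-free count subtracted. Vehicle gives 60,000 minus 10,000, or 50,000 cells, and 10 µM E5 gives 30,000 minus 10,000, or 20,000 cells.

One concern is that E5 might kill cells and so mimic inhibition. Explaining the fall from 60,000 to 30,000 this way would require losing about half the cells capable of migrating. That should also lower the count without chemokine to roughly 5,000, yet it stays at 10,000. Dead cells falling through or being counted as debris could conceal some loss, but they would have to compensate almost exactly. Substantial toxicity, or a general loss of motility, is therefore unlikely, and a viability reading at 24 hours would be sufficient confirmation.

The long incubation also allows HL-60 cells to divide and the gradient to weaken, so the counts are not a pure tally of crossings. However, growth that multiplies all lower-chamber counts similarly cancels in the ratio, and the unchanged baseline argues against E5 slowing growth. A CXCL12-specific growth effect would have to approach an extra doubling within a day to explain the difference, which is implausible in complete medium. Gradient decay applies to both treatments and mainly makes the result specific to this endpoint.

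The advisable figure is 60% inhibition of CXCL12-induced migration at 10 µM E5 over 24 hours, calculated as 100 × (1 − 20,000/50,000). The uncorrected 50% describes the fall in total migration, which includes movement unrelated to the added chemokine. The corrected value should be calculated for each dose within each independent experiment, then reported as the mean and spread of the three experiments alongside the raw counts.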